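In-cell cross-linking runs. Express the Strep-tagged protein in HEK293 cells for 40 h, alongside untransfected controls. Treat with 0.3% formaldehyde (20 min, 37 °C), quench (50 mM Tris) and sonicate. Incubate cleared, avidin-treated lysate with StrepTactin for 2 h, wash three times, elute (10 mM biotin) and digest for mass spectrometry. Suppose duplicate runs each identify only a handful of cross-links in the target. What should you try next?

Cross-linked peptides make up a small fraction of a digest, so poor target recovery is the first possibility. Formaldehyde could modify the tag's lysine or trap protein in the discarded pellet. At 0.3% for 20 minutes, severe loss is unlikely, and the existing runs can settle it: intense target peptides and broad coverage would show that purification worked.

Identification is another possibility. Formaldehyde-linked peptide pairs often carry an added 24 Da, so searching only for the classical 12 Da bridge could miss many. The links also reverse with prolonged heating, although none is described. Even with suitable handling and searching, formaldehyde's short reach and heterogeneous products commonly leave few identifiable links in one protein. More identical runs would add little, while much more formaldehyde could impair extraction and digestion.

After confirming coverage and searching both masses, the next experiment should use a membrane-permeable reagent with longer reach and stable products, such as disuccinimidyl suberate. Wash the cells into PBS, titrate roughly 1 to 10 mM for 20 minutes, quench with Tris and keep the same purification. If target coverage is weak, improve recovery or increase cell input first, since changing the chemistry will not compensate for scarce protein.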